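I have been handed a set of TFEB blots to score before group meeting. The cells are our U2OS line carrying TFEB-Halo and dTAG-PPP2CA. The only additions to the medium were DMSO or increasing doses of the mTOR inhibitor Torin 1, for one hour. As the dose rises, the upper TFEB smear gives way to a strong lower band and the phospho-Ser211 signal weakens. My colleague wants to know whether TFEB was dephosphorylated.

The usual reading is that weaker phospho-signal means less phosphate, and its flaw is that losing the protein also weakens the signal. That matters when this line receives a chloroalkane Halo-dTAG bridge such as HDPIC or PhosTAC7. Those compounds can make TFEB-Halo fade with dose without shifting, even though the same phosphatase works rapidly through a non-covalent bromoTAG-dTAG bridge. For a recruitment experiment, I would have to validate the tags and ligand for the target.

These dishes, however, received only Torin 1 or solvent. Nothing labelled the HaloTag and nothing bridged the two fusions, so bridge-driven depletion cannot arise. I have no reason to request extra control lines or new tags.

I will score the blots normally, dividing phospho-Ser211 by total TFEB across the whole smear and expressing each dose relative to DMSO. The strong lower band is what I expect when mTOR is inhibited and cellular phosphatases keep working. I will report dose-dependent dephosphorylation, with the ratios plotted beside the blot.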